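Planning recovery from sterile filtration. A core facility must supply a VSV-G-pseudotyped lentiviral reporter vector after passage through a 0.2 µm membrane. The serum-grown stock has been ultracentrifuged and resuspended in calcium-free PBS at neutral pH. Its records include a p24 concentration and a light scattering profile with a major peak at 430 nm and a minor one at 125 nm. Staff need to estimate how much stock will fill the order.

The usual estimate assumes that single virions pass and only debris is retained, but the large peak may be vector. When serum is scarce, VSV-G particles can self-aggregate to 400-500 nm, and filtration may cost about half the p24. Before committing the stock, titrate serum up to 10% into aliquots at several dilutions, below pH 7.4. Clusters should disperse as serum per virion rises. Because serum also scatters, confirm this by measuring p24 before and after filtration, with matched assay diluents. Divide the required amount by the fraction recovered in the intended formulation.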